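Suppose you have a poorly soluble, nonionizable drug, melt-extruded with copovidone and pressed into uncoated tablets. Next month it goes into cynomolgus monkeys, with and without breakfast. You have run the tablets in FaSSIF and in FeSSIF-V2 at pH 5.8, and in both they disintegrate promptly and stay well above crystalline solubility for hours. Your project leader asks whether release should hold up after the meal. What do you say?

Recall when a single fed medium misleads us. An enteric carrier such as HPMCAS-HF can release well at pH 5.8 yet barely dissolve at 5.0–5.5, which a fed monkey's intestine may reach. The trapped drug can crystallize, making exposure lower and much later. Now look at our carrier. Copovidone is neutral and dissolves throughout that range, so there is no threshold to fall below. Read the curves as you normally would. Tell your leader that release should hold up, and let the scheduled crossover measure the meal's other effects.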